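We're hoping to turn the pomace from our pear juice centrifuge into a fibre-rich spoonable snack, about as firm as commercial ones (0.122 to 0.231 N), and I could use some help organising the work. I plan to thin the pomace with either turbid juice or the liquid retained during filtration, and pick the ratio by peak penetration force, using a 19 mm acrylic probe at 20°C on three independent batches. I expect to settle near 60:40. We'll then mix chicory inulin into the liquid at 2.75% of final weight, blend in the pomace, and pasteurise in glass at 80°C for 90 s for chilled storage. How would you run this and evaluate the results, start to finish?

I first wonder whether adding inulin and heating could undo the firmness optimisation. Inulin generally needs roughly 10 to 15% or more to gel, so 2.75% should add only slight body. Brief heating may soften or swell the pomace a little, but there is too little sugar for ordinary pectin gelation. Your target spans almost twofold, so a mid-range formulation should tolerate both effects.

I also think about the heat treatment. A thick purée in glass warms slowly, so the 90 seconds must start when the coldest point reaches 80°C. Pear acidity varies, so I would measure pH and adjust to about 4.0 to 4.2 if needed before optimising.

I would go ahead, processing the pomace promptly to limit browning and recording each batch's solids. I would test both liquids at pomace-to-liquid ratios from 50:50 to 70:30, keeping the container, fill depth, probe speed and penetration depth identical to those used for the commercial products. I would choose a ratio near 0.17 N, using taste and liquid separation to pick the diluent. Then I would disperse the inulin, blend, pasteurise, chill and confirm firmness at 20°C the next day, expecting it to remain in range. Finally, I would measure fibre by a method that includes fructans, and follow texture, colour, pH, acceptability and microbial counts through chilled storage.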